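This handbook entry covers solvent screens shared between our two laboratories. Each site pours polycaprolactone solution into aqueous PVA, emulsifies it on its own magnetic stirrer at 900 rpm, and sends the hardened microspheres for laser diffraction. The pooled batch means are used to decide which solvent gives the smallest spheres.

1. Record each stirrer's model, because equal settings can yield diameters differing by around a third.
2. Make every solvent's batches in triplicate on both instruments, with matching vessels and bars. Dividing solvents between sites makes solvent and stirrer inseparable.
3. Fit log(batch mean diameter) = solvent + stirrer + interaction, and rank solvents within each instrument. The bias is too little studied to predict.
4. Never waive these steps for good repeatability or a reassuring 1/rpm estimate. Repeats inherit the same bias, and speed alone does not describe agitation.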